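A computational chemist would naturally assume that clean spin diagnostics mean a trustworthy calculation. But I read that a ring in an excited hydrocarbon can be labelled antiaromatic by one method and nonaromatic by another, with those diagnostics looking fine. Nobody has established why. What I take away is that checks inside a method can't vouch for the choice of method.

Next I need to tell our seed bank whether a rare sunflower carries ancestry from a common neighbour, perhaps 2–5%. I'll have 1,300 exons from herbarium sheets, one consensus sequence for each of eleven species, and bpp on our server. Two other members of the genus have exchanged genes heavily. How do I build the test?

Here too I need a label from a modest signal, after choosing among defensible calculations. Convergence is my spin diagnostic, and the species list and event list are my method. I could give the curators a confident error in either direction. The chemist can fall back on a more complete method, but my largest model isn't known to be right.

On the thin evidence available, decisive bpp verdicts about weak introgression from single sequences can flip with either list. So I'll queue all eleven species first, in random halves of the loci. Then come triplets, and five-species sets containing the heavily exchanging pair. I'll fit the larger sets with that exchange in and out. I'll report introgression only if support survives everywhere, and write "unresolved" if the runs conflict.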